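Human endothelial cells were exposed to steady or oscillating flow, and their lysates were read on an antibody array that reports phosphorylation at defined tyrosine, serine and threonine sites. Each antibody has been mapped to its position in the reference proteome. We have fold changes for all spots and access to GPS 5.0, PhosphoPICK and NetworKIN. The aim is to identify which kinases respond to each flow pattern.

Before interpreting any spots, measure how much the kinases' predicted substrate sets overlap at every stringency, separately for each predictor and kinase class. Tightening usually separates the sets, but for GPS 5.0 tyrosine kinases it increases overlap and joins distant relatives. The same few spots could then implicate several unrelated enzymes.

1. Obtain unfiltered scores on one human reference proteome and keep the known phosphosites.
2. Build sets at each tool's low, medium and high settings. The GPS false-positive rates are 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. Identical labels are not equivalent across tools.
3. Compute the Jaccard index, J = shared sites / sites in either set, and count kinases reaching about 0.5 with any other. Independent sets covering fractions p and q of sites would give J ≈ pq/(p + q − pq).
4. Plot these pairs as a network and see whether its clusters match kinase families.
5. At high stringency, count kinases per site. Bin sites by how many databases list them and compare neighbouring bins with Kolmogorov-Smirnov tests. An upward trend suggests study bias.
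6. Wherever overlap grows, remove the most connected sites and recalculate. A drop points to a common core. Models may score familiar sites highest, but this cause is unproven, and bias can occur without rising overlap.
7. Select the least overlapping setting that covers enough sites, including those on the array. Begin with low for GPS tyrosine kinases, medium or high for PhosphoPICK tyrosine kinases, and high elsewhere. Strict NetworKIN settings discard many phosphotyrosines.

Kinases that still overlap strongly will be reported together. Agreement between predictors will not be required, since they agree poorly even on a single kinase. These checks establish distinguishability without establishing accuracy, and must be repeated if the tool, version or species changes.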